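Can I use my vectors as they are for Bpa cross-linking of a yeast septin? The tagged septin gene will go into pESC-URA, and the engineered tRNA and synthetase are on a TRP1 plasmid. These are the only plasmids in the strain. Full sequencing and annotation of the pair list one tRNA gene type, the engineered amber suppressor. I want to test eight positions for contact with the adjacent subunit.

Yes, go ahead. Backbone repair matters when a LEU2 marker fragment brings along its neighboring leucine tRNA gene, as in pESC-LEU, where that gene reportedly hampers Bpa incorporation. Your markers are URA3 and TRP1, and neither plasmid carries that gene, so there is nothing to delete.

Clone normally, make one amber substitution per construct, and retain the parent. Run the usual pilot, comparing full-length protein with and without 0.5 mM Bpa. Before interpreting negatives, confirm that a known contact gives a shift requiring both Bpa and 365 nm light.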